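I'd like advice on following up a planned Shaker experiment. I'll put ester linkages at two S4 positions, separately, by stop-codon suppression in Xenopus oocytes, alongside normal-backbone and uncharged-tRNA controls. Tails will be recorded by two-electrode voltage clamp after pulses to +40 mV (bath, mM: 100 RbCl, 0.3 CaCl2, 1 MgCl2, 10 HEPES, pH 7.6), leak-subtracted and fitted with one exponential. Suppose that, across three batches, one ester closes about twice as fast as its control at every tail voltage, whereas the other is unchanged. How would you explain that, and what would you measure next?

An ester removes a backbone NH donor and weakens the adjacent carbonyl as an acceptor, so, with side chains matched, it probes local hydrogen bonding. Twofold faster closing at every voltage implies a barrier lower by roughly 0.4 kcal/mol, with little change in the charge moved in reaching it. The unchanged ester shows that the effect depends on position.

Rubidium slows closing, but it acts in the pore, which is identical in all your constructs. To create this difference, it would have to interact selectively with one distant S4 substitution. That is unlikely, so the comparison stands, although absolute rates will be faster in potassium.

I would conclude that backbone hydrogen bonding at the sensitive position helps hold the channel in its activated, open state relative to the closing transition state. Next, measure conductance–voltage curves and activation kinetics in the same bath. A positive shift without faster opening would support a destabilised open state, whereas faster opening with an unchanged midpoint would indicate a lower barrier in both directions.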